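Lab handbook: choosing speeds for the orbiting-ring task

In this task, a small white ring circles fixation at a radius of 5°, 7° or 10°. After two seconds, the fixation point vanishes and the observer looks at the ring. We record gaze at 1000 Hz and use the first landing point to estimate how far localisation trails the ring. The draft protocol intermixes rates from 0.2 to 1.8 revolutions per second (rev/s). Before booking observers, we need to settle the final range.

Each landing point arises from both a position estimate and the programming of a movement. With revolving targets, the movement falls short well below the attentional limit of about 2 rev/s, despite the preview. At our fastest draft setting, expect to lose about 40% of the amplitude. Do not treat that loss as perceived position.

1. Express every condition as v = 2πRf, with R in degrees and f in rev/s. Linear speed roughly predicts gain (amplitude/radius) across orbits, as 0.39 + 0.56 exp(−0.010v).

2. Decide the lowest usable gain, g, and calculate v_max = −100 ln[(g − 0.39)/0.56]. This choice matters most, and it takes judgement because gain declines smoothly. Our default of 0.85 permits about 20°/s.

3. Calculate f_max = v_max/(2πR), since larger orbits cover more distance per turn. Our limits become about 0.64, 0.45 and 0.32 rev/s. If all radii must share rates, stop at 0.32.

4. Pilot stationary rings and speeds either side of each limit. Blank the ring at saccade onset to limit adaptation. Retain short saccades, because accepting only landings near the orbit conceals the loss.

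5. Refit the curve with observer random effects, test for an extra effect of radius, and revise the limits. The constants are provisional, and revolution rate plus radius may describe gain about as well.

6. Inspect each observer's gain and fit peak velocity = a√amplitude to their stationary trials. Moving-ring saccades below this curve are slow for their size, another sign of degradation.

7. Analyse direction apart from amplitude, so that lag and undershoot stay distinct. As a guide, expect about 80 ms of lag relative to saccade onset at 12° up to 0.5 rev/s, and large individual differences at higher rates. Directional standard deviation is roughly √[6.5² + (360f × 0.087)²] degrees.

8. For faster motion, consider perceptual reports during fixation. Stepping the ring does not cure undershoot, and a stationary goal makes landings report that goal.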